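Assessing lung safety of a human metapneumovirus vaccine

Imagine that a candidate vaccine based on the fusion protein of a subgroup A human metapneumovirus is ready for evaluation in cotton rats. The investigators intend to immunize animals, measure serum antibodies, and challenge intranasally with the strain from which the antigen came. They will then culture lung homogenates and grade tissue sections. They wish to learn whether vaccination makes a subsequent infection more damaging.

A challenge study can protect its animals so thoroughly that it barely tests this question. Animals with both antibodies and lung infection are generally seen as the best test of enhanced disease, and a design must be checked for its ability to supply them.

RSV shows how this can fail. Cotton rats that seroconvert to an A2-based Ad26 prefusion F vaccine almost never have culturable lung virus after A2 challenge. Multiplying the inoculum by ten changes that very little and tends to raise alveolitis across groups. Breakthrough becomes common when a borderline dose, preferably 2×10⁵ particles, is paired with 10⁵ pfu of RSV B Wash 18537. Metapneumovirus may or may not behave similarly, so a preliminary experiment should decide.

1. Titrate a single vaccine lot to a dose that seroconverts the majority while missing a few animals. The RSV particle dose cannot be assumed to apply.
2. Vaccinate a group at that dose, and measure antibodies shortly before challenge.
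3. Randomize the animals to the matched strain or an established subgroup B metapneumovirus strain, at equal, customary inocula. Include mock-vaccinated animals for each, since strains can differ in lung growth.
4. Collect lungs at the usual peak of replication, and calculate the fraction f of vaccinated animals that are both seropositive and culture-positive. Viral RNA alone does not qualify.
5. Plan on n/f vaccinated animals to obtain n informative ones.

The definitive study should examine seronegative infected, seropositive infected and seropositive protected animals separately, against mock-vaccinated, previously infected and formalin-inactivated virus controls. It should also span a wide dose range, given accounts of enhanced RSV disease in culture-negative lungs.

The investigators should keep the matched strain if it regularly breaks through, and reconsider the dose if neither strain does. If only the subgroup B strain does, they should build the study around it.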